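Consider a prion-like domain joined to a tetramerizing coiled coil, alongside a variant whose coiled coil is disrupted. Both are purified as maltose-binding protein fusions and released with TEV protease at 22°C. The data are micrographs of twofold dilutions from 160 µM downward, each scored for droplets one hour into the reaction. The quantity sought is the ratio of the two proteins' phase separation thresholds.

A well shows droplets only when two conditions hold. Its concentration c must exceed the saturation concentration, and its age t must exceed the time needed for cleavage plus a further delay:

t > t_cleavage + t_delay(c).

A clear well can fail either condition, so it does not establish that c is below saturation. A digestion gel measures only the first time term. Size exclusion cannot settle the matter either, since protein may stay monomeric while the delay runs.

For weakly interacting prion-like proteins, cleavage can finish in half an hour while the delay lasts 10–12 hours. At one hour, a fast construct may thus reveal its threshold while a slow one reveals nothing. The error does not cancel in a ratio, and it inflates the effect of the mutation. An entirely clear early series supplies no bound at all.

The procedure follows from satisfying both conditions.

1. The series must cross saturation, so concentrate the variant with its tag on and reach at least 300 µM if you can.
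2. Concentration and saturation must not drift, so seal each chamber as soon as protease is added and keep it at 22°C. Verify digestion separately.
3. The observation time must outlast the longest delay, so **compare both proteins at one time of at least 12 hours**, chosen for the slower protein.
4. The delay is unknown, so reimage at around 24 hours and wait longer if the boundary is still moving downward. Accept round droplets and exclude fibrils or aggregates.
5. Concentrations are discrete, so bracket each threshold between the highest clear and lowest positive wells, stating time, temperature and buffer. Calculate a range for the ratio from those brackets.

These thresholds remain apparent unless equilibrium is shown, for example by a stable supernatant concentration independent of loading. The 12-hour figure comes from one construct family, where slow nucleation was inferred, so your own time course must decide the endpoint.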